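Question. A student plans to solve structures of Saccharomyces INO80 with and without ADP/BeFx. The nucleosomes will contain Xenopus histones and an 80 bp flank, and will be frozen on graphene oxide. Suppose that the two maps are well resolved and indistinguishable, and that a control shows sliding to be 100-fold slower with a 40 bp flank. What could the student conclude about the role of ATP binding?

Model answer. The claim would rest on an absence of change in a complex assembled from two species. A borrowed component can preserve one behaviour of an enzyme while suppressing another, probably by shifting the balance towards a ground state. Passing a control for the first behaviour says little about the second.

The borrowed component here is the histone octamer, and the preserved behaviour is flank sensing, which is about 100-fold with either yeast or Xenopus histones. The suppressed behaviour is the response to nucleotide. On yeast nucleosomes, which INO80 slides about 45-fold faster at 10°C, the analog closes the ATPase lobes, unwraps more DNA and weakens Arp8 module density. To conclude that ATP binding causes no rearrangement would be wrong.

The student may say only that no change was detected on Xenopus nucleosomes. A general claim requires histones matched to the enzyme, namely yeast H2A, H2B and H3. Xenopus H4 may be retained because it affects rates by at most twofold.

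The student should rebuild the substrate on the same DNA, verify faster sliding at 10°C with 40 nM enzyme and 10 nM nucleosomes, and collect both structures again. Nucleotide occupancy, lobe closure, unwrapping and module density should then be compared, retaining good particles without module density because they may represent the activated state.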